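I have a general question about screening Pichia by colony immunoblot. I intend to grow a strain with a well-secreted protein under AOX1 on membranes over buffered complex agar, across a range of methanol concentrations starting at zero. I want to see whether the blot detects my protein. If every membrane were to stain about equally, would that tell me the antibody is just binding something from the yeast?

Put an empty-vector strain on each membrane beside your producer, because that comparison tests whether the stain is specific. A flat methanol series cannot settle it. Strong AOX1-driven secretion can give the same dark stain at 0% as at 1%, as it does with an albumin-secreting MutS strain on this kind of agar. Whether your strain does so needs checking.

Keep your zero plate beside the inducing plates, and add another that is sealed and incubated elsewhere. Wash the cells off, develop everything together, and photograph early and late. An early difference that later vanishes indicates saturation.

If the empty-vector patch is also dark, you have assay background to resolve. If it stays pale, read your strain against it. Signal on the nearby zero plate but not the isolated one suggests methanol vapor. Signal on the isolated plate needs no added methanol, so omission cannot serve as your negative.

When your strain clearly outstains the empty-vector patch, keep the antibody and confirm the product by Western blot of the supernatant.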